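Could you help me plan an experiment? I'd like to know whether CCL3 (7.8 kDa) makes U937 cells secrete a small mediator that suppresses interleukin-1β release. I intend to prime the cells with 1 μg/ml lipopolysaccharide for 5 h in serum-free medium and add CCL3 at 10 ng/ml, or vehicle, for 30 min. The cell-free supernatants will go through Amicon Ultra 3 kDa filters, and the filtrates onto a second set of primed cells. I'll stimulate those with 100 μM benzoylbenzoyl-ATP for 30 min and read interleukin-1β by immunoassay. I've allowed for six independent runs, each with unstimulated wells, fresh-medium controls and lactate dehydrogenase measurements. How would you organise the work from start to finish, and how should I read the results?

A 3 kDa membrane passes small solutes while retaining most CCL3, aggregated lipopolysaccharide and donor interleukin-1β. The cutoff is not perfectly sharp, but CCL3 is over twice that size and starts at only about 1.3 nM, so little should reach the recipients. Filtering CCL3 in cell-free medium alongside your samples will confirm this. The design suits your question.

For each run, prime donors and recipients at matched densities, staggering them so that the recipients reach 5 h when the filtrates are ready. Rinse the filters to remove glycerol. Treat donors with CCL3 or vehicle for 30 min, pellet the cells, and filter the supernatants identically in the cold. Warm the filtrates, resuspend the recipients in equal volumes, and add benzoylbenzoyl-ATP for 30 min. Include your unstimulated and fresh-medium wells, plus direct CCL3 as a positive control. Collect cell-free supernatants, measure lactate dehydrogenase promptly, and freeze the rest for immunoassay.

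First check that stimulation raises interleukin-1β and that direct CCL3 lowers it. Then compare CCL3-donor with vehicle-donor filtrates, paired across the six runs.

Consistently lower release with CCL3-donor filtrate, with no excess cell damage and an inactive cell-free filtrate, supports a secreted inhibitor of roughly 3 kDa or less. Equal suppression by both donor filtrates relative to fresh medium indicates conditioning independent of CCL3. No suppression means that no stable, filterable inhibitor was transferred at an effective concentration.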